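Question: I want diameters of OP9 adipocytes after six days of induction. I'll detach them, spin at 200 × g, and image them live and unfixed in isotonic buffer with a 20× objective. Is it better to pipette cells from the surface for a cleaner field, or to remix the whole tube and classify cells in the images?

Best answer: People usually worry about shrinkage during preparation, but your cells are unfixed and in isotonic buffer.

Consider instead what surface sampling selects for. Enriching by one trait drops whichever targets lack it. When the tissue protein versican is purified by its charged sugar chains, for example, fragments without those chains wash off early and are undercounted.

You would be selecting for buoyancy, and could miss nearly all your adipocytes. With day-six OP9, expect every stage in the pellet, from about 7 to 40 µm, including plenty above 35 µm. Mouse ear mesenchymal cultures, among others, can yield floaters, and no one knows why they differ.

So remix the tube. On your first run, inspect both surface and pellet beforehand, and compare sizes with an unspun aliquot, particularly above 30 µm. If you later need pure adipocytes, wash a floating layer should one appear, or else separate gently by size.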